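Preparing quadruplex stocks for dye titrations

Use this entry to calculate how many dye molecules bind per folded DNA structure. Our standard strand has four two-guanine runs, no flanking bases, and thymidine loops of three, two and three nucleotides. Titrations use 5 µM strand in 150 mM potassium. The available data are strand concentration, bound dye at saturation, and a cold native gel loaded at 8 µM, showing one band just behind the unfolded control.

The two-nucleotide central loop between three-nucleotide outer loops suggests an anticlockwise chair. This monomer can trail unfolded DNA and run among multimers. Calling it a dimer would halve the calculated concentration of structures and double the dyes per structure. The loop pattern rests on few assignments, so establish strand number first.

1. Keep annealed DNA cold for about two weeks, because association equilibrates slowly. Repeat the 20% gel beside the same strand in lithium, remembering that this control slightly outruns unfolded DNA in potassium.

2. Record heating and cooling at 295 nm and 0.2°C per minute, using 5 to 8 µM strand to match working conditions. Hysteresis indicates multimers. Superimposable curves favour a monomer but are not proof.

3. Examine imino NMR shifts, since symmetric dimers and monomers can both give eight peaks. Two-tetrad monomers place several above 12.0 ppm. Multimers lie mainly below 11.7 ppm, with at most about two higher.

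4. Move the sample into D2O to detect buried tetrads. Two-tetrad monomers lose every imino signal immediately, while multimers preserve some overnight. Do not use either NMR test for three-tetrad monomers.

5. Lower DNA and potassium tenfold in separate samples. Monomer peaks grow relative to the others, often more clearly with less potassium. Because the dimer-to-monomer ratio equals the association constant times free monomer concentration, dimers present at 400 µM may be irrelevant at 5 µM.

6. Check circular dichroism. A shallow 265 nm trough in a slow monomer fits the anticlockwise chair, but naming the fold requires two-dimensional NMR because hybrids can look similar.

7. For one fully folded species containing n strands, calculate dyes per structure as n × [bound dye]/[total strand]. This assumes that dye binding leaves n unchanged.

8. Report n with its evidence and concentrations. If only the gel is available, report dyes per strand and leave dyes per structure undetermined.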